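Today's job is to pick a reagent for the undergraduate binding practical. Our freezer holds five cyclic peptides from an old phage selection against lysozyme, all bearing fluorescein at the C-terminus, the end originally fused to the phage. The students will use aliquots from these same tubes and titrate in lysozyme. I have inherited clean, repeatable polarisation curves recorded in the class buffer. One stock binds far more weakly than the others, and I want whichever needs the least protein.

The material that was measured is the very material the class will use, dye included. I would worry if I were using these curves to judge the underlying peptides, because fluorescein can badly weaken binding even at a terminus that tolerated phage. Discarding a sequence would then call for checking the other label position or the unlabelled form. Here I am inferring nothing about an unlabelled peptide, and any effect of the dye properly belongs in my comparison. I will leave the weak stock in the freezer and take the one with the lowest Kd.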